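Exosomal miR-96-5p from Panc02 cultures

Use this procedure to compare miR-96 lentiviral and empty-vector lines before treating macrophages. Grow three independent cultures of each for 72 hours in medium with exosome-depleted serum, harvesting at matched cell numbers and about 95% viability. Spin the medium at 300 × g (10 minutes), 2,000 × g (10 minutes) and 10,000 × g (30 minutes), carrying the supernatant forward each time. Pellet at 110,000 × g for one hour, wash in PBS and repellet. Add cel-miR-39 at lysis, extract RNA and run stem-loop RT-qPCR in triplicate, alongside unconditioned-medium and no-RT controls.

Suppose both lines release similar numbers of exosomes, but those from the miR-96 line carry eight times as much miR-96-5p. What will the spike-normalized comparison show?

I'll start with what the spike corrects. Because cel-miR-39 goes in at lysis, it tracks extraction recovery and general inhibition of the RT-qPCR, leaving me with a measure of miR-96-5p per pellet. It cannot correct for vesicles lost during centrifugation, but with matched cell numbers, similar exosome release and identical spins, I have no reason to expect recovery to favour one line.

My main question is whether the pellet could contain cell fragments, since debris from an overexpressing line would also be rich in miR-96-5p. To shift the ratio much, that debris would have to supply a substantial share of the pellet's microRNA and have a quite different enrichment from the exosomes. At about 95% viability in both lines, there is relatively little dying material. The three clearing spins remove cells, apoptotic bodies and most large fragments, and the wash reduces soluble carryover. Some small non-exosomal particles will remain, but they are unlikely to obscure an eightfold difference.

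I also wonder about microRNA left in the depleted serum, because a shared background would compress the ratio. A background equal to the control exosome signal would turn eightfold into 4.5-fold. Depletion and washing make that much carryover unlikely, and the unconditioned medium tests it directly. If that control comes up five or more cycles after the empty-vector sample, the effect is only a few percent.

I therefore expect the spike-normalized comparison to show about eight times as much miR-96-5p in the preparation from the miR-96 line. With near-100% amplification efficiency, its miR-96-5p Ct should be about three cycles earlier while cel-miR-39 stays similar, giving a ΔΔCt of about −3. The procedure supports that comparison as written.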